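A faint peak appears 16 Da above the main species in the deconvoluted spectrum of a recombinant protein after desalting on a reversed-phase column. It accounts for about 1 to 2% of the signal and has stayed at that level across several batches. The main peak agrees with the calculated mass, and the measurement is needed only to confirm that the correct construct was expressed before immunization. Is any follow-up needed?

No follow-up is needed. The main peak matches the calculated mass, which is the confirmation you wanted, so go ahead with the immunization.

The extra 16 Da is almost certainly a single oxidation, most likely on methionine. A level of 1 to 2% is routine for recombinant proteins and can arise during purification, storage or electrospray itself. It has been stable across batches and is very unlikely to affect the antibody response, so there is little to gain from locating it or trying to remove it.

Save the spectrum with the batch record, noting the observed and calculated masses and the probable trace oxidation. Freeze the antigen in single-use aliquots at −80 °C, keeping enough for the boosts and for screening the sera.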